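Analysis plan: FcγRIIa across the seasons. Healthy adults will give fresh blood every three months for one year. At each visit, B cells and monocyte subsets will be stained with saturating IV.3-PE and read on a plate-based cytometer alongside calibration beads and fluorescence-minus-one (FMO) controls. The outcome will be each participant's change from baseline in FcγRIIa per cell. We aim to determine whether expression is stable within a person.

A quick analysis would attribute every change in IV.3 signal to FcγRIIa. At saturation, however, IV.3-PE binds FcγRIIb on healthy blood B cells as well, and we expect this in plates too. Subtracting the FMO leaves that contribution intact. Subtracting baseline will not reliably cancel it, since FcγRIIb may itself change between visits.

**Staining.** Cells on ice will receive Human TruStain FcX and then unlabeled anti-FcγRIIb 2B6 N297Q at 10 µg/mL for about 15 minutes. IV.3 will follow for about 20 minutes with no intervening wash. The timings and omission of the wash are provisional and will be fixed before baseline. IV.3 will remain saturating, because a lower dose undercounts FcγRIIa.

**Is the block certain to work?** No. It efficiently removes IV.3 staining from healthy blood B cells and spares FcγRIIa-rich monocytes, which makes it a sound default. However, results vary between laboratories, and the size of the problem in other cell types or with other IV.3 preparations remains unsettled.

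**Verification.** Before baseline, and for each new IV.3 lot, several donors will be tested in duplicate Fc-blocked wells containing IV.3 alone, 2B6 followed by IV.3, or the FMO mix. We will inspect B cells, classical monocytes and non-classical monocytes under these rules:

1. B-cell signal persisting above FMO after blocking will prompt titration of 2B6 and a search for other background.
2. A marked loss on classical monocytes will prompt review of the blocker's dose and specificity.
3. Otherwise, a target reduction exceeding replicate scatter will count as evidence that blocking helps, without implying any binding mechanism.

**Outcome calculation.** We will subtract the calibrated FMO value from the calibrated blocked value, and then subtract the participant's baseline obtained in the same way. Because non-classical monocytes carry substantial FcγRIIb in some people, and all subsets share a well, the primary analysis will use 2B6-blocked wells at every visit.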